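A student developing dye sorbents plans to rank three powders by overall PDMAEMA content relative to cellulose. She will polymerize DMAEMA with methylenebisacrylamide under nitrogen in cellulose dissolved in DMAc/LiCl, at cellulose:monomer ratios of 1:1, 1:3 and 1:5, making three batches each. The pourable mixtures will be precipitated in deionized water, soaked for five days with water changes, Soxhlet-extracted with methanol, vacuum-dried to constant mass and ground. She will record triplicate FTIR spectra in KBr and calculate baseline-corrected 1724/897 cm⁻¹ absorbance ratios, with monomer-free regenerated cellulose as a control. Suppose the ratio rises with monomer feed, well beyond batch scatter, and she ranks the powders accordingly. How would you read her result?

The band at 1724 cm⁻¹ reports the methacrylate ester and the one at 897 cm⁻¹ reports cellulose's β-glycosidic structure, so their ratio largely removes differences in pellet loading. What matters is whether anything besides composition could make it climb with feed.

Leftover monomer would add ester absorbance, but five days of washing, methanol extraction and vacuum drying should remove it. Residual DMAc, water and the bisacrylamide absorb mainly at roughly 1620 to 1670 cm⁻¹, and the monomer-free control would reveal carbonyls introduced by processing the cellulose. Crosslinked PDMAEMA could survive extraction without being attached to cellulose. That would undermine a claim about grafting, but she is ranking overall content, in which trapped polymer properly counts. Grinding and measuring in transmission also avoids favouring a polymer-rich surface.

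The reference band deserves the most thought, because its intensity depends on cellulose order as well as amount. All her powders are dissolved and regenerated alike, which removes the large difference between native and regenerated cellulose. More PDMAEMA could still hinder ordering, but disorder generally strengthens the 897 cm⁻¹ band, which would shrink the rise rather than create it. Any polymer absorbance under that band would act in the same direction. The band may become weak in the richest powder, but the separation well beyond batch scatter argues against noise driving the order. These effects could distort the spacing between powders, yet are unlikely to reverse it.

I would read the result as she does: retained PDMAEMA relative to cellulose very probably increases from the 1:1 to the 1:5 feed. None of these risks seriously threatens a simple ranking, and I am fairly confident she can go ahead as planned.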